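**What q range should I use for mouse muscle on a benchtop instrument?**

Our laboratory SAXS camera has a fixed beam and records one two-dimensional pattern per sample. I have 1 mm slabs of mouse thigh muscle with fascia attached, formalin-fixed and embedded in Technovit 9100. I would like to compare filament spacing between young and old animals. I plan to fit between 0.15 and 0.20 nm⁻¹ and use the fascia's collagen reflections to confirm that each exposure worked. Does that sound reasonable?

**Best answer**

Change both parts of the plan, because embedding affects the specimen whichever camera you use.

Expect the myofilament lattice to shrink by around 30% in Technovit 9100. Multiply your native peak positions by about 1.4, which typically puts (1,0) near 0.25 nm⁻¹ and (1,1) near 0.43 nm⁻¹. Your window excludes both. Integrate sectors perpendicular to the fibres, locate the broad maxima, and fit a background and two Gaussians with wide bounds. Check that the second position is about √3 times the first. Quote d = 2π/q as an embedded spacing.

Collagen is an unsafe quality check here. Strong as fascia is, its reflections can be entirely lost in this resin, so you could discard perfectly usable exposures. Sum the meridional profiles and look at q = 2πn/D, taking D as 64–67 nm, before relying on them. Do not attribute their absence to ageing.

This guidance has only a small basis in cattle tissue. Test it first on fresh and embedded slabs from one mouse, plus a piece removed just before embedding.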